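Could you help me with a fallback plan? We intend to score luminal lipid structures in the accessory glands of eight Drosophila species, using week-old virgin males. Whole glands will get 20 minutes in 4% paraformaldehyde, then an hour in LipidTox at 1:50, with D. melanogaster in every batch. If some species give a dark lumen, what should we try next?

Your reagent starts outside an enclosure, and your target sits inside. Whenever that is so, failure to get in looks just like having nothing to act on. Protein chemists meet this with peroxide, which links exposed cysteines readily but can leave buried pairs unbonded for days, probably because the folded protein shuts it out.

Your enclosure is the gland wall, which can exclude dye in one species while admitting it in a relative. You could therefore record false absences, however bright your melanogaster control. Extra males would only bring more of the same wall.

Call any dark species unknown, then puncture further glands and stain again. Check in transmitted light that the contents remain, and image near the hole. Puncture melanogaster alongside to confirm that the structures survive handling. Also inspect the lumen by differential interference contrast, and try a second dye, LysoTracker Deep Red at 1:100 for an hour. Score absence only if the exposed contents take neither dye and you see nothing resembling the melanogaster structures.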